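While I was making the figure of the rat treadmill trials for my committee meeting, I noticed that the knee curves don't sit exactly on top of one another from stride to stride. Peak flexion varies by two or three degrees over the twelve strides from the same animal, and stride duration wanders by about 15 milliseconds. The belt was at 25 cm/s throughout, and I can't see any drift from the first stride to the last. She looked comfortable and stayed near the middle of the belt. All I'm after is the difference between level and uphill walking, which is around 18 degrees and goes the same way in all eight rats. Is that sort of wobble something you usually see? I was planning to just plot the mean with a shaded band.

Yes, that's normal. Two or three degrees in peak knee flexion and about 15 milliseconds in stride duration are what you'd expect from a rat walking steadily, with a little tracking noise included. There's no drift, and your 18 degree effect is much larger and goes the same way in all eight animals, so go ahead with the mean and shaded band.

Normalise each stride from touchdown to touchdown, as 0 to 100% of the cycle, then average within each rat for each condition. Plot the mean of those eight curves, with level and uphill on the same axes and a band of one standard deviation across rats. If the figure shows just this animal, use the standard deviation across her twelve strides. Either way, say in the caption what the band represents.

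Mark the average toe-off for each condition, since stance can take up a different share of the stride uphill. For peak values, take the peak from each stride before averaging, because small timing differences flatten the mean curve slightly.

If you have room, add a small panel with each rat's level and uphill values joined by a line. It will show your committee at a glance that all eight respond alike, and it matches the paired test you'd run, with n = 8.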